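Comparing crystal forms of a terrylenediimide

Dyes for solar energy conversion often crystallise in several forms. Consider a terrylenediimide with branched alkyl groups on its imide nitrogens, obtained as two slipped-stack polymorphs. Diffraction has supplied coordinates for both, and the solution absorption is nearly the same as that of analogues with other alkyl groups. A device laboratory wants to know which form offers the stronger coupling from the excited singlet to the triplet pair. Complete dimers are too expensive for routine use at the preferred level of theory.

The customary economy is to replace each chain with hydrogen or methyl because the spectrum hardly depends on it. A spectrum of separate molecules, however, cannot validate a coupling between them. In the related perylenediimides, chain atoms lying over a neighbour's π core can raise or lower the coupling, by as much as roughly twofold at fixed packing. Both small caps remove these atoms, so their agreement proves little.

Begin by examining each dimer with its chains intact. In perylenediimides, the warning sign is a long-axis slip near 3 Å with a small short-axis slip, but a longer core must be judged by its actual contacts. Wherever a chain approaches the partner's core, retain it through the contacting atoms. Keep at least ethyl, and both arms of a branch if both make contact. Preserve the chain orientation, slips and interplanar distance.

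Next, obtain the ground, excited singlet, triplet, cation and anion states of the monomer. CASSCF(8,8) is a starting point, to be checked for the larger core. Mix both charge-transfer configurations into the singlet excitations and, separately, into the triplet pair. With H and S denoting Hamiltonian and overlap elements of these initial and final states, calculate

V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²).

Examine both exciton combinations, because the dark one can couple far more strongly.

Then validate the cap on V itself. For each form with contacts, run the complete substituent at an affordable level and extend the cap until the two agree at that level. This is essential here, since the guidance rests on limited perylenediimide calculations and is unproven for branched chains or other dyes. Use the validated model thereafter.

Finally, prefer one polymorph only when the difference clearly exceeds the residual truncation error. To compare rates, use V² exp(−ΔE/2kT), where ΔE is the triplet-pair energy minus the singlet energy, with dynamic correlation included.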